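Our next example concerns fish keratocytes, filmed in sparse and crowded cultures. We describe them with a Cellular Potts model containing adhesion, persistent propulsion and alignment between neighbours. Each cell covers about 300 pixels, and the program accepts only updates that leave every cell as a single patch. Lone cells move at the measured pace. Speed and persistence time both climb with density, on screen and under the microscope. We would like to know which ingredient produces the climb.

Now, when should you distrust a simulated crowd that speeds up? The trouble comes when only area and perimeter penalties hold a cell together. Propulsion can then tear it into pieces that slip through its neighbours, so it travels where it should have been blocked.

But look at our update rule. Every cell remains a single patch after every move, so that route is already closed. A further connectivity constraint would have nothing to repair, and we can read the trend as the behaviour of intact cells.

So we go straight to the usual test of mechanism. Switch off alignment, keep everything else fixed, and run the same densities. Then restore it and do the same for adhesion. Each time, discard the equilibration period and compare speed and persistence time with the films. If the rise disappears without alignment, the model needs alignment to produce it, which is reasonable because cells heading the same way obstruct each other less.

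That would give us a sufficient mechanism. Whether real keratocytes use it is a question for the bench.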